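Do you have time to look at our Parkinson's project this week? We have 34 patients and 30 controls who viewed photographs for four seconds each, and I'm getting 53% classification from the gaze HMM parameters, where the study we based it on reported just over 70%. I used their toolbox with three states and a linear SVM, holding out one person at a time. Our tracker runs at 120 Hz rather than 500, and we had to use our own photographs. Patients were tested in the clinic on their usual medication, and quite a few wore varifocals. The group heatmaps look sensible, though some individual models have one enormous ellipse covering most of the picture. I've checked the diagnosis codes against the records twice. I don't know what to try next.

My best bet is that the HMMs have too little data, so I'd spend this week there. Four seconds gives only about a dozen fixations, too few for three states if you fit each trial separately. The enormous ellipses suggest poorly constrained states or states absorbing stray points.

Plot raw gaze and detected fixations for five people with those ellipses and five without. If the traces are clean, pool trials, try two states or shared states per photograph, and keep the best of about 50 starts by likelihood. Make sure states correspond across people, and standardise features and tune the SVM within training folds. Before trusting an improvement, refit and classify under at least ten seeds and report them all. Starting values alone can move accuracy by several points, though they are unlikely to explain your whole gap.

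If the traces are messy, fix that first. Sampling at 120 Hz is adequate for fixations, but detection settings copied from 500 Hz may not be. Varifocals can distort tracking, so compare calibration error and data loss by eyewear and group, then rerun without the wearers.

As a check and fallback, classify on each person's median fixation duration, saccade amplitude and gaze spread. Success there points to the HMM features. If that also fails, the difference may be small with your photographs and medicated patients. Check the original study's medication state and whether it held out whole people, since splitting by trial can inflate accuracy. If it gives accuracy with shuffled labels, a value well above chance suggests leakage. With 64 people, your 53% is uncertain by roughly 12 points either way, so a modest effect remains possible.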